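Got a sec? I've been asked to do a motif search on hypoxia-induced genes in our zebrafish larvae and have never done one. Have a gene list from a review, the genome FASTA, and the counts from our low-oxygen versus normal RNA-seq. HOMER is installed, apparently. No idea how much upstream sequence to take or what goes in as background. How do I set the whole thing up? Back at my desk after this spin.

Use HOMER to compare promoters of genes induced in your own RNA-seq against expressed, unchanged genes. Keep the review's list as a cross-check, since it may reflect other stages or species.

1. Get the GTF matching your FASTA and counts, and check that the chromosome names agree.
2. Run DESeq2 on the raw counts. Take genes up at least twofold with adjusted p below 0.05, ideally 100 or more. For background, take several thousand similarly expressed genes with little change.
3. Make a six-column BED file for each set, with one promoter per gene, from 500 bp upstream to 100 bp downstream of the transcription start. On the minus strand, that start is the higher coordinate.
4. Run `findMotifsGenome.pl induced.bed genome.fa out/ -bg background.bed -size given -len 8,10,12 -p 8`. HOMER corrects for GC content automatically.
5. Open knownResults.html first and look for HIF motifs, comparing their frequency in targets and background. Treat de novo hits with p above about 1e-12 cautiously.

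If HIF doesn't appear, check that egln3 and igfbp1a went up, which shows the hypoxia worked. Then try 2 kb upstream for both sets. Many HIF sites are in distant enhancers, so if that fails too, use nearby open regions from published larval ATAC-seq.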